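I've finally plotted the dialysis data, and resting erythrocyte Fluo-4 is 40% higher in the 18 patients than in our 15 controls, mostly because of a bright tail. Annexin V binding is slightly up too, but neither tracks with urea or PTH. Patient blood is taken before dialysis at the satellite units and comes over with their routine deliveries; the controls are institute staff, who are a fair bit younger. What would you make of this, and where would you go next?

My first suspicion is transport. Patient blood travels while staff blood is presumably fresh, and delay or temperature stress can produce both a bright tail and a little annexin binding. In unchilled heparin or EDTA, especially overnight, cells can run short of fuel and become leaky to calcium. Red cell calcium can be raised in dialysis patients, so it may be real, but this comparison cannot separate the two. The missing correlations mean little with 18 patients.

1. Plot the percentage of bright cells against time from draw to staining, and by satellite unit, tube type and transport temperature, using whatever records exist.

2. Draw about five patients before dialysis and five controls at one unit. Split each sample, bringing half straight back and sending half by routine delivery. If the tail appears in both groups only after delivery, it is handling. If promptly tested patients have it, it probably exists in vivo. If only delivered patient samples develop it, their cells are more vulnerable to stress, which is itself interesting. Also send a citrate-phosphate-dextrose-adenine (CPDA) tube at 4°C, since cold and fuel help preserve the baseline. This may not work everywhere, so check it against the fresh readings before adopting it.

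3. If a difference survives, repeat with age-matched controls bled at the units, such as patients' partners, using identical tubes, temperature and timing. Report the median and bright fraction separately, with unstained cells to check autofluorescence.

4. Then check reticulocytes and erythropoietin dose, since cell age affects the signal, and incubate ABO-compatible control cells in patient plasma to look for a circulating cause.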